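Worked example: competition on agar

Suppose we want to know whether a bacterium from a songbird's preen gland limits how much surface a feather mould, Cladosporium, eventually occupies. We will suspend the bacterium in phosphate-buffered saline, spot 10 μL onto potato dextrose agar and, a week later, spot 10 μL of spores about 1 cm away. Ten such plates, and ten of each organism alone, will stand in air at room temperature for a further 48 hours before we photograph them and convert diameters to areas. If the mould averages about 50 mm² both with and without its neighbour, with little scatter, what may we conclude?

An area of 50 mm² corresponds to a circle about 8 mm across. A 10 μL drop on agar typically spreads to roughly 5 to 8 mm before soaking in, so much or all of your measured colony is the patch where the spores landed. Cladosporium spends a good part of the first day germinating and then advances only around 1 to 2 mm a day. At 48 hours, it will have added little beyond that patch.

The footprint is the same in both treatments, but it does not cancel harmlessly. It dominates both measurements and pulls their ratio towards one. If a 7 mm spot gains 0.5 mm at its edge, halving that advance reduces the diameter only from 8 to 7.5 mm. A much thinner lawn could also have the same outline. The small scatter may therefore mostly reflect consistent pipetting.

Timing matters for another reason. The mould's edge is still about 6 mm from the centre of the bacterial spot, so inhibition at close range or on contact may not have begun. The control is also nowhere near its final size, since it could expand by centimetres over the following weeks. The bacterium's week of head start does give small molecules time to diffuse 1 cm, so a potent inhibitor of germination had a fair chance to show itself.

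You may conclude that the bacterium did not prevent germination and visible early growth at this distance on this medium. You cannot conclude that it leaves the mould's eventual area unaffected. Mark the original drop outlines, protect the plates from drying and photograph them for roughly three to four weeks, or until expansion levels off. Trace the actual areas and compare growth towards and away from the bacterium, since an inhibited colony is unlikely to stay circular.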